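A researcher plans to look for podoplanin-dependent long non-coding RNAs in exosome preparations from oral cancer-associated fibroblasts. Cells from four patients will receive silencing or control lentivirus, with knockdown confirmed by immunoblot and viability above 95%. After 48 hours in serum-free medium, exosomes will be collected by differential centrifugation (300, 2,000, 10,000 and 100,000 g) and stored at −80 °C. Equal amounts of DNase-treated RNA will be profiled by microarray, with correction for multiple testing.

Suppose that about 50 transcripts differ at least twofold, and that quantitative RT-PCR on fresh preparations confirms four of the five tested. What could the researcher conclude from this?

During collection, each fibroblast spends two days without serum, slowing its growth and adjusting its secretion. Fibroblasts generally tolerate this well, and both groups experience the same medium and lentiviral exposure. Starvation therefore defines the conditions of the finding without readily explaining a difference between groups.

A dying cell could shed RNA-bearing fragments into the medium. To generate the result, such material would have to differ consistently with silencing across patients. Viability above 95% makes that unlikely to dominate, and the 2,000 and 10,000 g spins remove most apoptotic bodies and large organelle fragments. Some other small vesicles and ribonucleoprotein particles will still pellet, but these are part of the exosome preparation being studied. They would matter for a narrower claim that the RNA lies inside exosomes.

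The cell also responds to the silencing sequence itself, which could repress unintended targets. Immunoblotting confirms the intended effect, and a second sequence or rescue would secure the attribution for any individual transcript chosen for further work.

The researcher could reasonably conclude that podoplanin silencing changes the relative abundance of a set of long non-coding RNAs in these fibroblasts' exosome preparations under serum-free conditions. Four transcripts are independently confirmed, and their confirmation in fresh material supports the screen as a whole, with the untested hits remaining candidates. The result does not yet distinguish altered cellular expression from selective packaging, or establish any effect on recipient cells.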